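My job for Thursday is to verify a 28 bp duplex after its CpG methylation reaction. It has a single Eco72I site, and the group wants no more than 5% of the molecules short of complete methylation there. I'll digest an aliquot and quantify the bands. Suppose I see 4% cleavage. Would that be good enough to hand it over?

One methyl group, on either strand, only partly protects a short duplex from Eco72I, so cleavage reveals just some of my hemimethylated molecules.

I'll run unmethylated, both hemimethylated and fully methylated controls with my aliquot, using 1.8 units per pmol for 16 hours at 37 °C, then a urea gel. They should be completely cut, partly cut and almost untouched, respectively.

My worst case is sample cleavage divided by hemimethylated cleavage. If the latter came out at half, 4% could mean 8% unfinished. On that reading, I'll remethylate before handing anything over.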